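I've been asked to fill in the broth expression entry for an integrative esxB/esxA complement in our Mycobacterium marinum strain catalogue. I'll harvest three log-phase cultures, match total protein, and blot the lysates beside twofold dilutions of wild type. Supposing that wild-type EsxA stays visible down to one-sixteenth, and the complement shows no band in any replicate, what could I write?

Judging a strain by an absent signal makes me pause, since a small cause can still produce a maximal effect. Bees can respond fully to a strong odour that they learnt only weakly, probably because the response has hit its ceiling. And a complement with no visible EsxA can multiply in amoebae much as wild type does, probably on a trace of protein.

To go wrong that way, though, I'd have to be inferring a downstream function from an amount. This entry asks for the amount itself, in the very material that I'm loading. Describing expression is what a blot with a dilution series is good for, and no saturating biological response lies between the protein and my answer.

I'd read it at face value: EsxA undetected in broth lysate, below about one-sixteenth of wild type.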